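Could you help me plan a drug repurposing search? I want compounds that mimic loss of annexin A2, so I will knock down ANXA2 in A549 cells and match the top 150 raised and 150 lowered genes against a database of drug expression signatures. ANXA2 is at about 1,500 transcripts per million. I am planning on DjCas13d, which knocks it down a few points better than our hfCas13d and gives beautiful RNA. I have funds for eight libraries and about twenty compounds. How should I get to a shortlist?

The figure that stands out is 1,500 transcripts per million, which puts ANXA2 well within the risky top 5% of transcripts. Cas13d cuts bystander RNAs once it binds its target, and that much target activates a lot of enzyme. DjCas13d can then raise and lower hundreds of genes while the RNA still looks beautiful. Those genes could fill much of your query, and you would buy compounds that mimic RNA damage. Your non-targeting control would not correct this, since its enzyme remains inactive.

1. Build the signature with hfCas13d. It usually gives comparable knockdown with far fewer changes, which matters much more than the few points you give up. If depletion is insufficient, screen more guides. Using less DjCas13d is not a dependable remedy.

2. Test the choice in A549 cells, because the evidence covers few targets and labs have had mixed results. Co-express an untargeted fluorescent reporter with each enzyme. After 24 to 48 hours, divide the signal with the ANXA2 guide by that with the non-targeting guide. A ratio that stays below one across repeats suggests collateral cleavage, as do extra bands beneath 28S rRNA. Passing these checks does not establish specificity.

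3. Put all eight libraries into hfCas13d, four with the targeting guide and four with the non-targeting guide.

4. Before ranking genes, see whether reporter or Cas13d transcripts dropped in the targeted samples. If they did, treat the signature as possibly contaminated, since even hfCas13d is not entirely clean.

5. Deplete ANXA2 by siRNA or CRISPR interference and measure your leading genes by qPCR. Remove any that fail to respond, and rebuild the signature if many fail.

6. Query the database with the genes that you can support, without padding to 150 in each direction. Order the compounds whose matches depend most on confirmed genes, and check that they reproduce those changes in your cells.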